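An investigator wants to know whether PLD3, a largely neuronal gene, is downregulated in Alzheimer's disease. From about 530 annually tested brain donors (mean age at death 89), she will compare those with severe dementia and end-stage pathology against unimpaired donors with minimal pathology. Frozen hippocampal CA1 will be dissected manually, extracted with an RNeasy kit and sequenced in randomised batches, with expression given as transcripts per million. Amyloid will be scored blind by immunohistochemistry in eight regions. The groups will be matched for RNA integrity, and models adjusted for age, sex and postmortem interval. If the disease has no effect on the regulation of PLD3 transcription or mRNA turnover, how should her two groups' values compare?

Transcripts per million measures a gene's share of all transcripts in the dissected tissue. For a largely neuronal gene, that share depends on both expression per neuron and the proportion of RNA that neurons contribute.

Could that proportion differ enough to matter? CA1 is among the regions most severely affected in Alzheimer's disease, often losing half or more of its pyramidal neurons by the end stage, while astrocytes and microglia become reactive. As a rough illustration, if neurons supplied 60% of transcripts in controls and 40% in cases, a neuron-specific transcript would fall by a third with no change in any surviving neuron.

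Matching RNA integrity, randomising batches and adjusting for age, sex and postmortem interval leave this difference intact, and a large cohort only measures it more precisely. Testing for downregulation requires comparing the same neuronal types, using single-nucleus sequencing or quantitative in situ hybridisation.

She should therefore expect lower PLD3 values in the Alzheimer's group, even with entirely unchanged transcription and mRNA turnover.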